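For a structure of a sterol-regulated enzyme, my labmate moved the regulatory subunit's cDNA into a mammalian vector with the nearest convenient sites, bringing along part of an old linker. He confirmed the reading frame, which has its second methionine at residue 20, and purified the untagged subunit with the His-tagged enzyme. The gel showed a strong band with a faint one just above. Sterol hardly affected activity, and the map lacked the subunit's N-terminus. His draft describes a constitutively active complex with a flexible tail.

Neither claim is supported yet. The faint upper band could be the full-length subunit and the strong one a product starting at residue 20, lighter by 19 × 0.11, or about 2.1 kDa. An upstream linker may promote such a start despite a flawless coding region. Purification through the enzyme would not reject that product, and a map cannot tell an absent tail from a moving one.

He should reclone without the linker, placing only the cloning site and Kozak element before the gene. The native second residue must stay, even if alanine would improve the Kozak match, and the N-terminus should remain untagged. Alongside it he needs a deliberate deletion of residues 1–19, with both plasmids sequenced from promoter through downstream junction.

On a gel resolving 1–2 kDa, the recloned subunit should form one band above the deletion. If his original strong band matches the deletion, truncation is likely, though its cause remains an inference. Mass spectrometry can confirm the band's identity. He should compare specific activity and sterol response for both complexes and enzyme alone before collecting more images.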